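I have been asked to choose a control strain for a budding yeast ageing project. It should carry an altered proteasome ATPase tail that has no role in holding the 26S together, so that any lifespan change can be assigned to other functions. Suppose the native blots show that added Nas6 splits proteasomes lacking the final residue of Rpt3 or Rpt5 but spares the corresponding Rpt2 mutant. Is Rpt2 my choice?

Those blots would not justify it. Trimming one residue can conceal the Rpt2 tail's stabilizing role. When its whole three-residue HbYX motif is gone, Nas6 does separate the particles, although less than with the other tails. I would be interpreting every lifespan curve on a false premise.

To confirm this in our background, I will remove all three residues and blot that strain beside the existing Rpt2 mutant, wild type and the Rpt5 mutant at 0, 1 and 10 μM Nas6. I will not offer Rpt2 as a tail unrelated to stability.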